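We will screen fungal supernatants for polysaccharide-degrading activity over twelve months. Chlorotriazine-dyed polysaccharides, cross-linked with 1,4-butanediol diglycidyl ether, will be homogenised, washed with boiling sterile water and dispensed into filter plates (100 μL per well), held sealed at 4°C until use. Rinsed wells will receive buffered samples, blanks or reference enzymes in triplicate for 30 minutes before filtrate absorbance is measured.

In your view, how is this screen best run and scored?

Let's start from the familiar version of this assay, which uses dyed, cross-linked polysaccharides stored as dry powders or tablets. It relies on the dye staying attached, the network staying insoluble and the chains remaining accessible. Do our wet gels keep those properties for a year?

The cross-links are ethers and the dye is covalently bound, and both attachments hydrolyse very slowly near neutral pH at 4°C. Boiling sterile washes, clean dispensing and sealing leave little opportunity for microbes or drying. Any dye that does leach is rinsed away before the assay. Chains could reassociate and become less digestible, especially if we include amylose, but bulky dyes and cross-links hinder that packing. We would need a large loss of response to turn a clear hit negative. Modest drift is more likely, and the reference enzymes would reveal either, provided we use frozen single-use aliquots at doses that do not exhaust the gel.

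The method also assumes that filtrate colour comes from the substrate. That holds for purified enzymes, whereas some fungal supernatants are pigmented. Most should contribute little beside a clear positive, and for coloured ones we can subtract the absorbance of the same dilution without substrate.

So we can run the screen as planned on the stored plates. We keep pH, temperature, shaking and the 30-minute incubation constant, collect equal filtrate volumes and read at the dye's absorbance maximum. We subtract blanks, call hits above a preset threshold such as three blank standard deviations, and express each signal relative to the matching reference enzyme on that plate. Charting those references over the year gives us a stability record at no extra cost. We dilute and retest samples that approach complete digestion, and rank supernatants within each substrate, reading the scores as relative, mainly endo-acting activity.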